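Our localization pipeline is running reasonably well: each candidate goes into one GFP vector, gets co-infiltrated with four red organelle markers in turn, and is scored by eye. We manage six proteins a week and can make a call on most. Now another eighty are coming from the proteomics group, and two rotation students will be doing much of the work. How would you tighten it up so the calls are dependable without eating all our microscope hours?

I'd tag every candidate at both ends and recover the microscope time by dropping the routine four-marker series. A single orientation can give convincing but wrong calls, because N-terminal GFP masks signal and transit peptides, while C-terminal GFP disrupts many peroxisomal signals, ER retention signals and tail anchors.

- Run all eighty through TargetP, DeepLoc and DeepTMHMM first, so you know which fusion to trust. Proteins with signals at both ends may need an internal tag.
- Clone in batches, ideally with a moderate promoter such as UBQ10. Assuming you use N. benthamiana, infiltrate at OD600 0.1 to 0.2 and image at a fixed time, two or three days later.
- Look briefly at both fusions, then confirm with the one or two markers the pattern suggests. Test puncta against Golgi, peroxisome and mitochondrial markers, since they are easily confused.
- For confirmation, collect about ten dim to moderately bright cells across two independent infiltrations. Use saved settings, line-sequential scanning for moving organelles, and a separate chlorophyll channel.
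- Include free GFP and a known protein in each batch. Blot anything that looks cytosolic and nuclear, because cleaved GFP looks the same.
- Have both students score coded images away from the microscope, with "dual" and "unresolved" allowed. You review the disagreements, using line profiles where helpful.

Call a location confident when it repeats, matches a marker, and either both fusions agree or a predicted signal explains the difference. Save native promoters, complementation or fractionation for important unresolved cases, including conflicts with the proteomics.

Start the students on six proteins you've already called, in both orientations, including some whose predicted signal sat next to the GFP. That trains them, builds a reference image set and shows whether earlier calls need revisiting.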